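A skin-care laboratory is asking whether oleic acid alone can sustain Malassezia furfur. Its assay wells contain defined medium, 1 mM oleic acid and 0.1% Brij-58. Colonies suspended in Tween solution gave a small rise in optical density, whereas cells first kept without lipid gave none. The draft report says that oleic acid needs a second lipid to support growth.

The draft would wrongly reject a sufficient lipid source. Growth can draw on carried-over lipid or the added acid. Starvation depletes the first, which may explain the lost rise. Brij-58, despite working for Saccharomyces synthase mutants, permits no growth on the second. A flat curve therefore follows even with a usable acid.

To isolate the acid's contribution, give starved cells 1% Tergitol NP-40 in place of Brij, with and without 1 mM oleic acid, and compare blank-corrected readings. Expect efficient growth with the acid and none without it.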